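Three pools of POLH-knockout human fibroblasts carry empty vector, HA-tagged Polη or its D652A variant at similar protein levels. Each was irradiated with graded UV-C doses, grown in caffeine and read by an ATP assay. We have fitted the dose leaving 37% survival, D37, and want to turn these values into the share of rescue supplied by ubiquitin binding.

Full rescue spans the D37 interval from vector to wild type, so any construct loses the fraction L = (wild type − construct)/(wild type − vector).

Suppose losses add approximately. Then L(D652A) = U + X, where U reflects lost ubiquitin binding and X is any further harm from the altered domain. One equation cannot fix two unknowns. Nor can we assume X is zero: UBZ point mutants can accumulate poorly on chromatin and rescue much worse than protein lacking the domain.

Residues 1–511 with an added nuclear localization signal carry no altered domain, but lose the PCNA-binding box PIP2 at a cost P. Thus L(truncation) ≈ U + P. A full-length PIP2 mutant supplies P, giving:

U ≈ L(truncation) − L(PIP2 mutant).

Build both, and immunoblot nuclease-released chromatin from all pools, with and without UV. Depleted D652A that rescues worse than the truncation points to a positive X.

Redundancy breaks additivity, so also compare the full-length triple PIP mutant with the PIP1/PIP3-mutated truncation. Greater loss in the latter supports a UBZ role. Other deleted binding and regulatory sites keep U inexact.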